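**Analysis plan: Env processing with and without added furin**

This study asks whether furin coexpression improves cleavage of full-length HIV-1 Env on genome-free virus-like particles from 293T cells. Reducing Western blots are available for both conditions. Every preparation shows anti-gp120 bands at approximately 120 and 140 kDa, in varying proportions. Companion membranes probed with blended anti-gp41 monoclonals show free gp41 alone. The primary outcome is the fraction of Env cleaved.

The natural first move would be to sum both bands as gp120 glycoforms, since neither reacts with anti-gp41. We will avoid this because such blends can detect free gp41 while missing gp160 near 140 kDa. Summing would score both conditions as completely cleaved and conceal any furin effect.

The upper band will provisionally count as precursor. Our principal test will use 2F5 (2 µg/ml) against the membrane-proximal external region, following epitope verification. Controls will be Env-free particles and similarly loaded gp160. Specific reactivity in the upper band but not the lower, even if weak, will support the assignment. Negative results will be interpreted only when control gp160 is visible.

For corroboration, denatured, reduced samples will undergo complete PNGase F digestion, with anti-gp120 products near 60 and 90 kDa indicating a mixture. GNA blotting (2 µg/ml) should favor precursor. These checks are needed because the antibody discrepancy is unexplained and its generality unknown.

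Following assignment, approximate cleavage will be lower/(lower + upper), using background-subtracted, unsaturated anti-gp120 intensities. Anti-gp41 intensities will not enter the calculation.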